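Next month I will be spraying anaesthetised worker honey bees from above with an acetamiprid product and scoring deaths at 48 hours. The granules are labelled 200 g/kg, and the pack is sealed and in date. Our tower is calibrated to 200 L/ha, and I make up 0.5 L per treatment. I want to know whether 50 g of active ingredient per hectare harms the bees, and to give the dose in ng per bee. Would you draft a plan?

A hasty test could declare 50 g/ha harmless when the bees never received that much. Even sealed packs can be about a quarter understrength, or more than a third overstrength, which would exaggerate toxicity. Neither your balance nor your tower calibration would show it. Those limits are uncertain and cannot serve as correction factors, so the first step matters most.

1. Before dosing, have three representative portions of the granules analysed by validated liquid chromatography against a certified standard. Check recovery and replicate agreement, and repeat anything surprising.

2. Weigh out product (g) = 1000 × R × V ÷ (D × C), where R is the target rate in g/ha, V the batch volume in litres, D the deposit in L/ha and C the assayed content in g/kg. Your label implies 0.625 g, but a content of 160 g/kg would require 0.781 g.

3. Stir each solution, sample it as you load, and analyse the sample. A mismatch points to settling, degradation, or a preparation or assay error.

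4. Spray and promptly weigh a tared disc before, during and after each series. You are aiming for 2 µL/cm², which is 200 L/ha.

5. Multiply measured concentration (g/L) by measured deposit (L/ha). Base your verdict on this delivered rate, and confirm that it reaches 50 g/ha.

6. Estimate ng/bee as 10 × delivered rate × 1.05 cm², giving 525 ng at 50 g/ha. That exposed area is an average for anaesthetised workers sprayed from one side, and it can differ by roughly half with the product. For a dose specific to yours, measure residues in extra bees frozen immediately after spraying.

If analysis is delayed, freeze aliquots with spiked stability controls and correct the rates later. If it is unavailable, request the lot's certificate of analysis, report your rates as nominal and add a higher rate to cover a shortfall.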